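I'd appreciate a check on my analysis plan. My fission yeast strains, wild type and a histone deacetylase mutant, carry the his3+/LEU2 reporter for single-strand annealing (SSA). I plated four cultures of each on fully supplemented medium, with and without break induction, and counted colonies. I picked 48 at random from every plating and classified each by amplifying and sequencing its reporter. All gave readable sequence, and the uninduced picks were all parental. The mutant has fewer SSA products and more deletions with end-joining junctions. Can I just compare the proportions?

Yes, you can. The time to distrust these proportions is when they come from replica plates. A colony with a correctly rebuilt LEU2 may fail to grow without leucine, and counting it as end joining can create a false pathway shift. You picked from supplemented medium and made every call from sequence, so marker expression played no part in the classification. Go ahead with the standard analysis.

1. Tabulate each induced culture separately, listing SSA products, end-joining junctions and parental sequences. Keep the parental class apart, because an uncut site and a precisely rejoined one read the same.

2. Divide each count by 48 and attach a binomial confidence interval. Your uninduced picks showed no rearrangements, so there is no measured background to subtract.

3. Calculate survival for each culture as colonies per cell plated with induction, divided by colonies per cell plated without it.

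4. Multiply survival by each outcome's proportion. This estimates how often a viable starting cell produced a survivor of that type. It matters because end joining can make up more of the survivors merely through the loss of cells that would have used SSA.

5. Compare the strains using the four cultures as your independent replicates. Show every culture's value, along with the difference between strains and its confidence interval. A binomial regression that allows for variation among cultures is suitable for the proportions.

6. Present survival and junction classes side by side, and word the conclusion to match. If the end-joining proportion is reliably higher, say that more of the mutant's survivors used end joining. If the value from step 4 also rises, you can say that end-joining survivors are more frequent per starting cell.

You do not need to reassign any colonies or run another validation before making this comparison. The junctions you have already read are the evidence for each pathway.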